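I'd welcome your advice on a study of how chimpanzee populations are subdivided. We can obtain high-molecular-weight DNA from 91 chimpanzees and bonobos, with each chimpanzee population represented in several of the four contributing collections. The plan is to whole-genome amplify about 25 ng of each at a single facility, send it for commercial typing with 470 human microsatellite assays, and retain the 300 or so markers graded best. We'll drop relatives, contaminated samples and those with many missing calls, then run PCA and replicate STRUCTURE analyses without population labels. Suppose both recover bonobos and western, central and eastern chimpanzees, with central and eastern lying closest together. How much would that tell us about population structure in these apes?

The technical question is whether amplified ape DNA, typed with human assays, could give errors that mimic ancestry. Some allele dropout and null alleles are likely. However, these apes differ from us by only about 1% in sequence, so most primers should work, and 25 ng of intact DNA supplies roughly 7,000 copies of each locus. You are also discarding the poorer markers and samples.

To create false clusters, errors would have to track groups of animals consistently across many of the 300 loci. Amplification at one facility, with populations spread across collections, leaves little opportunity for that. Sporadic miscalls would slightly blur the groups, while population-specific null alleles would themselves reflect inherited differences.

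Your result would therefore be strong evidence that western, central and eastern chimpanzees are genetically differentiated populations, distinct from bonobos and identifiable from genotypes alone. Central and eastern chimpanzees would be the most similar, consistent with more recent separation, greater gene flow or both, and western chimpanzees would be the most distinct of the three.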